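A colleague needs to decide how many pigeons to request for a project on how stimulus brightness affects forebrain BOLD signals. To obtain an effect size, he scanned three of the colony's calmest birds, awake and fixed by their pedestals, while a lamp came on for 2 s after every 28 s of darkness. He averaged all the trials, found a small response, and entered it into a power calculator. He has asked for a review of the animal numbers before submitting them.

The pilot should be repeated before these numbers are used. Calm pigeons with nothing to gain tend to drowse with closed eyes, so his effect size may partly reflect sleep and lead him to request too many animals. Filtering afterward may leave too few alert trials.

He should seek approval for one night without water, with bottles returned after the scan. Whenever the lamp lights, a receptacle at the beak should hold about 0.2 ml for 1 s, regardless of behavior. He need not fear motion, because a firmly fixed skull stays nearly still while the free jaw drinks. A piezoelectric jaw recording, corrected with a reference sensor, will flag lapses from sleep or fullness.

Rewards engage widespread sensory and limbic areas, so he should measure only the entopallium, outlined from an independent run. Each bird's peak percent change from the 2 s prestimulus baseline, at the brightness levels of interest, can then feed the calculation.

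That estimate describes light with water, so the main project must use both. How much it will improve is unknown, and he can check against his passive scans.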